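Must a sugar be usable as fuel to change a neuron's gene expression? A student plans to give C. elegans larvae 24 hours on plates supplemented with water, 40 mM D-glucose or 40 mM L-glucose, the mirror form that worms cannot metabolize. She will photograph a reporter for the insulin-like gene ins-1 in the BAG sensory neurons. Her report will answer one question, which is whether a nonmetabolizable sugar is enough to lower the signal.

**1. When would these three conditions be too few?**

They would be too few if she wanted to attribute a response to osmolarity, the concentration of dissolved particles. In C. elegans, a day on either glucose at 40 mM lowers this reporter, whereas the same concentration of the sugar alcohol sorbitol does not. Anyone who treated L-glucose as a purely osmotic control would therefore misread the drop. An osmotic claim needs sorbitol plates alongside the others.

**2. Does that difficulty affect her report?**

No, because she asks only whether a nonmetabolizable sugar lowers the signal. L-glucose is her treatment, and water is its control. A decrease answers her question whatever route the sugar takes, and she is subtracting nothing as osmotic background.

**3. How should she analyze the images?**

She should calculate mean fluorescence on L-glucose minus mean fluorescence on water, with a confidence interval across independent repeats. An interval wholly below zero means that the sugar is sufficient. D-glucose serves as her positive control. She should proceed with the three conditions she planned.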